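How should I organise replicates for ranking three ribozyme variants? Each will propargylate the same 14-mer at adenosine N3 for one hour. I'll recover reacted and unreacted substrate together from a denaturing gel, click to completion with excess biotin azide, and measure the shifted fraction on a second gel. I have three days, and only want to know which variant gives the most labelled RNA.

**Best answer:** Leftover propargyl donor could compete for the azide, but your first gel removes it.

That gel also puts a sensitive adduct through extra handling, which can turn an intended product into a relative that the assay overlooks. Your adduct does change, from +38 to +28 Da, probably through ring opening and loss of a formyl group. Someone counting only the +38 peak would miss it. To distort your ranking, though, the change would have to remove what you detect. You detect the alkyne, and the converted product keeps it and still clicks.

So use an ordinary blocked design. Run one independent reaction per variant each day, with the usual no-ribozyme control, and put that day's samples on one gel. Divide shifted intensity by shifted plus unshifted intensity, and compare the variants within days, reporting all three values and their mean.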